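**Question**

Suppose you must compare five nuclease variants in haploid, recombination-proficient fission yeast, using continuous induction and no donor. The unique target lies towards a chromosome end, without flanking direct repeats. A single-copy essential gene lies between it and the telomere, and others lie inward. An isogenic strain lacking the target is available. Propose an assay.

**Model answer**

General toxicity from the proteins is the obvious worry, but the target-free strain allows us to correct for it.

The location matters because counting survivors detects cutting only when cutting also kills, and any efficient escape conceals activity. Near a dispensable end, almost all cells can escape by abandoning the tip and degrading DNA about 19 kb inward to a repeat, where recombination provides a new end.

That route requires the tip to be expendable. Here it carries an essential gene, so a haploid that loses it dies, whether or not it acquires a new end.

Use the ordinary killing assay. Plate equal numbers of cells with and without induction, divide induced by uninduced colony counts, and normalise to the same ratio in the target-free strain. Lower survival indicates greater activity.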